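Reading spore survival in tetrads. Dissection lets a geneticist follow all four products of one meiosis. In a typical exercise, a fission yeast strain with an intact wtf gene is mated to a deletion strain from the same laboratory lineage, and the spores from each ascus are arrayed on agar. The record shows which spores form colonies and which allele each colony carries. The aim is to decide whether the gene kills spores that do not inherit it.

Four surviving spores need not mean an inactive gene. During earlier crosses, gene conversion can turn a paralog into an antidote, and if both parents carry it, every spore is protected. Shared ancestry and correct markers cannot exclude this.

Before dissecting, rank paralogs by protein similarity to the target's poison, giving priority to antidote-only genes. Amplify the target and candidates from both actual parents with unique flanking primers, and sequence them completely. Look for driver-derived tracts, especially in the last exon, and altered repeat counts. Sequence only suggests suppression, so delete any suspect from both parents and compare tetrads with and without it.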